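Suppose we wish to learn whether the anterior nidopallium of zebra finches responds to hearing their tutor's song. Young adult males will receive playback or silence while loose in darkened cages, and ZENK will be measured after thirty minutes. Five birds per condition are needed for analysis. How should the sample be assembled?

The subjects can act on the stimulus, and their actions can reach the readout. A measure with two contributors will flatter whichever group has more of the overlooked one. Ecologists meet this when disagreement among land cover maps looks like mixed habitat, making species in poorly mapped places seem to prefer edges.

Here the overlooked contributor is hopping. Playback can provoke it in half or more of the birds, darkness notwithstanding, and it induces ZENK around the anterior song nuclei. Our region could thus appear auditory without responding to sound.

Let recorded stillness govern the sample. Estimate by infrared pilot the fraction p that stay awake, silent and still, and test 5/p, probably ten or more listeners. Score movement blind over the session and preceding hour. Derive a cutoff from resting controls before seeing sections, and compare only the awake, nonsinging birds in each group that fall below it.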